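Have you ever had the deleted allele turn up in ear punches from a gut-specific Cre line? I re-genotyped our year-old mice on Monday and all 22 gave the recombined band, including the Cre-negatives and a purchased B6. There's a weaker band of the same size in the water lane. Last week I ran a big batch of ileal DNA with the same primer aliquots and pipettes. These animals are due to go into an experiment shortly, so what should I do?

Gut Cre lines can give a deleted band in ear DNA through germline or ectopic recombination, but this is almost certainly carryover from last week's ileal PCR. A purchased B6 has no floxed allele to recombine, and your water is positive too. Monday's run tells you nothing about the mice, so don't exclude any on that basis.

Discard the primer aliquots, water and open mix, and clean the bench and racks with fresh 10% bleach followed by water. Set up away from the gel area with filter tips, fresh reagents and pipettes that have never handled PCR product. Order new primers now in case the stocks were exposed.

First run several waters, freshly extracted B6 DNA and Monday's B6 extract, adding a diluted ileal positive last. If only the old extract and the positive amplify, the DNA preps are contaminated, which the stronger sample bands make plausible, so re-punch with clean tools and fresh lysis buffer. If the waters stay positive, use primers outside the old amplicon or send fresh punches to a genotyping service.

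Once the controls are clean, retype all 22 for Cre and the floxed, wild-type and deleted alleles. A persistent deleted band in a Cre-negative means inherited deletion, while a faint one only in Cre-positives suggests somatic leak. Mice that type as expected can go straight into the experiment.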